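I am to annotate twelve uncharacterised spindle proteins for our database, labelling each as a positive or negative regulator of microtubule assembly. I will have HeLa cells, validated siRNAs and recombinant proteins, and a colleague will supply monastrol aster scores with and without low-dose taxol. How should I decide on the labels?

The labels need a sign, whereas the scores record a departure from normal. A departure that can be reached from either side cannot tell me which side I started on. If I translated every rescued asymmetry into "negative regulator", I could enter promoters under the opposite heading, and users would copy the error.

Losing an assembly promoter can give asymmetric, taxol-rescued asters too, for unknown reasons. Findings differ between labs, so I must check protein by protein. Each hit starts as "involved in spindle dynamics, direction undetermined". I will follow spindle regrowth after an hour on ice, including time zero. I will also test 1 µM protein with 1 mM GTP at 37 °C, using both tubulin too dilute to assemble alone and tubulin that assembles readily. A label changes only when the cellular and biochemical answers agree.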